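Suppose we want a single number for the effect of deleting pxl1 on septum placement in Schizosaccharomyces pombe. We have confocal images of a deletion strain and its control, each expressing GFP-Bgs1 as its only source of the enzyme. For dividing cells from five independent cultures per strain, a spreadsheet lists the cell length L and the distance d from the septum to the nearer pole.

The midpoint lies at L/2, so a ring that settles at d leaves a percent offset of 100 × (L/2 − d)/L. Call offsets above 10% defective.

Let W be the defect frequency in untagged wild type, and let deletion add E. The untagged mutant then has frequency W + E. If tagging adds a in wild type and b in the mutant, our strains have frequencies W + a and W + E + b. Their difference is therefore D = E + (b − a).

The shared tag cancels only if a equals b. Here a is about zero, since wild-type septa remain centered. However, b is expected to be negative, since GFP-Bgs1 partly suppresses sliding in pxl1Δ. Thus D probably falls below E, and a small D cannot establish a minor role.

Two strains cannot separate these terms. We must add the matching untagged pair, score all four with Calcofluor White, and report E directly. The bias is D − E, with a confidence interval across cultures. Evidence for suppression is limited to one construct, so this calculation also tests our own.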